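Trimming a protein's sugar chains is meant to make its mass spectrum readable. Yet in one variant of alpha-1-antitrypsin, clipping the tips erases the help that an inner sugar, fucose, gives to elastase binding. The fucose is still there, but it probably works by positioning those tips.

My other reading was on the gene activator EWS/FLI. A mutant can look almost dead on an isolated DNA repeat and fully active on the natural promoter containing it, possibly with help from nearby factors. In both cases, I notice, the simplification keeps the obvious ingredient and discards surroundings that let it act.

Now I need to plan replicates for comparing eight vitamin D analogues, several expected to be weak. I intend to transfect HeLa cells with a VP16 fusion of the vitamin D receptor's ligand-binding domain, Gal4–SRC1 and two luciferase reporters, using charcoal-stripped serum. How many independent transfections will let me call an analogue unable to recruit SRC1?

I have done some trimming of my own, by taking one protein out of a pair. Where a neighbour helps hold the binding shape, its absence shrinks the response. My equivalent of the sugar tips and the flanking promoter is RXR, this receptor's usual partner. If it is limiting, extra replicates will only make me more confident of false negatives. Unlike the clipped sugars, though, RXR isn't wholly gone, since cells make some. That makes this a question of dose.

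I know that the related receptor FXR can need cotransfected RXR in HeLa cells, despite Gal4 handling the DNA binding. For my receptor it is a suspicion, so a pilot comes first. I'll run vehicle, calcitriol and a known weak agonist with no added RXRα and with doses around 5 ng of unfused plasmid per well of a 96-well plate, equalising DNA with empty vector. If RXR helps, I'll fix the lowest dose that responds reliably, and calculate replicates from the scatter under that condition.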